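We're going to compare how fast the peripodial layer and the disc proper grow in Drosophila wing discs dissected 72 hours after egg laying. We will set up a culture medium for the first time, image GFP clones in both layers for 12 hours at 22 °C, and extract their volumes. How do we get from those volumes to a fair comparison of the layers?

Each clone's rate is ln(V₂/V₁)/(t₂ − t₁). Both volumes are measured in culture, so the rate reflects the medium as well as the layer, and a plateau alone cannot separate them. The medium therefore comes first. Supplement an established long-term disc medium with 8.3 ng/ml adenosine deaminase, which bench experience suggests improves culture at this age. Omit methoprene, which brought no noticeable benefit. Plot each layer's hourly rates. If either stalls, rescue is not assured, so compare sibling discs with enzyme or vehicle at 8–12 hours before attributing the plateau to that layer.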